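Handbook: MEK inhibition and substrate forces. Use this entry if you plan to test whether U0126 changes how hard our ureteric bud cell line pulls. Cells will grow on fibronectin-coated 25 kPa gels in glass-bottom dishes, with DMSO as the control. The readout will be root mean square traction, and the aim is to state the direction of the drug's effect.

1. Seed two densities to reach about 80% and 100% confluence on the same day. U0126-treated cells pull less than controls at the first and more at the second, so either alone misleads.
2. Run drug and DMSO at both, with identical culture and exposure times, so timing cannot explain differences.
3. Keep nearly closed and closed fields apart, since pooling can cancel opposite effects.
4. Plot absolute traction to see which group changes. Expect controls nearly threefold lower at 100% and treated cells level.
5. Report both comparisons, naming the group that shifted.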